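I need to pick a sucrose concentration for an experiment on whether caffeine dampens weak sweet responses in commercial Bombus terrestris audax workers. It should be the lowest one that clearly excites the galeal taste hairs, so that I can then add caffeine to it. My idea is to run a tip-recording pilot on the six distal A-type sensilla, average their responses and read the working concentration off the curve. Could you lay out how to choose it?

Choose the working concentration from sensilla 1–3 alone, taking the lowest sucrose level that significantly exceeds water. Your caffeine experiment depends on starting with a real sugar response, and an average over six hairs makes that harder to identify.

In these bees, sensilla 4–6 fire more to plain water than 1–3 do. Those spikes are not, in practice, separable from the main sugar neuron's by sorting. Firing at the foot of a pooled curve could therefore be mistaken for weak sweetness, and you would carry the wrong concentration into the main experiment.

A blank subtraction or a position term is an unsafe repair, since each requires a steady background. Water firing shuts down in lactose, xylose and mannose above roughly 10 mM. Its fate in sucrose is unsettled: it may fall with rising osmolarity, or it may come from the sugar neuron itself and be inhibited only by certain sugars. Sensilla 1–3 give you less of it either way.

1. Locate sensilla 1–3 in each pilot bee, and budget for three recording sites per galea.
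2. Prepare demineralised water and sucrose at 10, 100 and 1,000 mM. Add 1, 3 and 30 mM, because your choice can only be as fine as the steps you test.
3. Apply each solution for 2 s, with at least 3 min between contacts.
4. Band-pass the signal at 300–2500 Hz and tally spikes from 0.1 to 1.1 s after the contact artefact.
5. Fit the counts with a mixed model that has bee as a random effect. Test every concentration against water, as these hairs can still fire a little without sugar.
6. Select the lowest concentration that exceeds water at post hoc p<0.05. Make up your caffeine solutions in that concentration of sucrose, and test them on sensilla 1–3 alongside sucrose alone and water.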